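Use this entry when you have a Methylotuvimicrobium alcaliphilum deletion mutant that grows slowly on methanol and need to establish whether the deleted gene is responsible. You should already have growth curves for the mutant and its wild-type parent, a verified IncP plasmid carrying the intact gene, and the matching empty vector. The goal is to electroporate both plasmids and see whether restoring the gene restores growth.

Passing plasmids through methylation-deficient E. coli is customary for difficult recipients, but here it can leave you with no clones to test.

1. Grow both plasmids in TOP10 or DH10B. These hosts provide Dam and Dcm methylation, and DNA missing Dcm or both marks may yield nothing.
2. Replace stocks from JM110, INV110, BL21 or an unrecorded host before changing pulse settings. Routine sequence verification does not reveal missing marks. This rule rests on sparse evidence, so test old stock beside new if in doubt.
3. Include a proven replicating vector from the same host and a sample without DNA. These expose delivery failure and background growth, respectively.
4. Start with overnight antibiotic-free recovery, which allows resistance to develop, and confirm colonies by PCR.
5. If clones remain scarce, consider curing the native plasmid from both mutant and parent. It appears to hinder IncP vectors even during conjugation, though curing is unproven as an aid to electroporation.
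6. Compare the complemented mutant with mutant and parent carrying empty vector, so that any restored growth can be attributed to the gene.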